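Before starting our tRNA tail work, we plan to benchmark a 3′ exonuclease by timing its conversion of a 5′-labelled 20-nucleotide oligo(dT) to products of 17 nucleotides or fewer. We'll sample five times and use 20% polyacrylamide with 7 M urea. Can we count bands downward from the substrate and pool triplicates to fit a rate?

You are reading small length changes from band order, which can mislead when strands retain structure in urea. CCA-less threonine tRNA from starved Trypanosoma brucei, for example, runs above the intact form on 8% polyacrylamide with 7 M urea, possibly because of altered folding. Those bands need identifying by their 3′ ends.

That kind of folding requires a strand that can pair with itself. Yours contains only thymidine, forms no stable hairpins, and gives a regular ladder as it shortens. Go ahead and count downward, one nucleotide per band. Divide the signal at 17 nucleotides and below by the lane total, then fit your triplicates against time.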